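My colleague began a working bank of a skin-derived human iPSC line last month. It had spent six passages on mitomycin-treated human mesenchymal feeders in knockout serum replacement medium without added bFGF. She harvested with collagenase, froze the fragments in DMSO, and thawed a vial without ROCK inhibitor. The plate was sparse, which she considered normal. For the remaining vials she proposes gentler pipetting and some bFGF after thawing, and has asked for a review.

Both proposals follow common advice, but neither suits this culture. On these feeders, Accutase single cells can give more colonies after thawing than collagenase fragments. A likely reason is that a well contains so many cells that even poor survival leaves plenty of founders. Added bFGF suppresses their recovery here, and delaying it for two days only partly avoids the loss.

She should rinse a well with PBS and incubate it in 1 ml Accutase at 37°C until it disperses easily, trying about nine minutes initially. She should then pipette to single cells, add 4 ml medium, strain, count, and spin at 200 × g for five minutes. Each well goes into one vial by her DMSO procedure, and recovers on fresh mesenchymal feeders with no bFGF.

The size of the gain is uncertain, so she should freeze a matched well her old way and thaw each into triplicate wells. Around day 12, she should divide mean undifferentiated, alkaline phosphatase-positive colony counts by the fraction of a well seeded. Dissociation can select abnormal clones, so karyotype and pluripotency markers need rechecking.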